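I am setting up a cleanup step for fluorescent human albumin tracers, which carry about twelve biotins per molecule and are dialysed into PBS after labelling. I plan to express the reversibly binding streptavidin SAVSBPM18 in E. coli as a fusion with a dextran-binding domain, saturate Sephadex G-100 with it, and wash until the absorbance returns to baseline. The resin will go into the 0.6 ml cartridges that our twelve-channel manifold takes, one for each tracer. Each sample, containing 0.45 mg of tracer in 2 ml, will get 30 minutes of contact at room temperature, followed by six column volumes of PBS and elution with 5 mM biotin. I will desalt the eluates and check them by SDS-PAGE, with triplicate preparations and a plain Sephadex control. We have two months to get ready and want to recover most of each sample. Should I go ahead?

Your recovery will probably be limited by how much streptavidin the resin can hold. Sephadex G-100 largely excludes globular proteins above roughly 100 to 150 kDa, and a streptavidin tetramer carrying four dextran-binding domains is likely to be in or beyond that range. It would coat mainly the outside of the beads. Each sample contains about 7 nmol of albumin, whereas a monolayer on 0.6 ml of beads might amount to only around 1 nmol of tetramer. That estimate is rough, but the margin is poor, particularly as one tracer can occupy several sites.

Saturating the resin and washing to baseline would look the same whether it held a little fusion or a lot. Likewise, a clean eluate band and a blank Sephadex control would show specific binding even if most of the tracer had run through. Longer contact would not make up for missing sites, and your cartridges prevent you from enlarging the bed.

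Free biotin left from labelling could also cause poor capture, but dialysis should have removed most of it. Twelve biotins per albumin may slow elution through multiple attachment, although binding to this mutant is reversible and 5 mM biotin should compete effectively given time. Leaching of the fusion is possible, but it would show on your gel and is secondary to capacity.

I would not go ahead with Sephadex. Express SAVSBPM18 without the dextran-binding domain and couple it to NHS-activated 4% agarose, whose pores admit both proteins, at about 4 mg per ml. That gives each cartridge several tetramers per tracer molecule and takes about 30 mg of protein for twelve, which should be feasible in two months. Before packing the set, run one full 0.45 mg sample and measure fluorescence in the load, flow-through, washes and desalted eluate, so that you can distinguish failed capture from incomplete release and confirm that most of the tracer comes back.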